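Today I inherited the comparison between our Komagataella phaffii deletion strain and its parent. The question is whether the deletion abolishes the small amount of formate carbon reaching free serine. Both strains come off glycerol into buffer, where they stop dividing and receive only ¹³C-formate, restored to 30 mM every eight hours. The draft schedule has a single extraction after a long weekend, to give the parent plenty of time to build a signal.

What catches my eye is that formate is both the label and the only fuel. At one NADH per molecule, it probably cannot sustain assimilation all weekend. Unlabelled carbon from the cells' own biomass would then dilute the free serine, and the parent could end up looking as negative as the mutant.

So I will extract both strains at about 24 hours. At each feed I will take the fall in formate since the previous top-up and divide it by elapsed time and cell density. If that rate plunges in either strain, I will harvest both then.

I also need replicates and unlabelled-formate controls. I will count a drop in serine's corrected M+0 fraction only if it exceeds both control error and replicate scatter, and I will check a fragment without the carboxyl carbon to guard against refixed CO₂.

One day is a working choice based on sparse evidence, and starvation is an inference. A spare flask of each strain taken at 72 hours will tell me how much ours actually fade.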